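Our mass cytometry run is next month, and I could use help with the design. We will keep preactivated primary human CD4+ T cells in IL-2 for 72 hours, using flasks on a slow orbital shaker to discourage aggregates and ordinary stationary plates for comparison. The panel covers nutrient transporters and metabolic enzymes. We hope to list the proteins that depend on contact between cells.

Reserve two channels for CD25 and ICAM-1. I would expect shaking to depress both despite your IL-2, and proteins that track activation could then masquerade as directly contact dependent. Replace the plates with matching unshaken flasks from the same donors. Sample at 0, 48 and 72 hours, and take log2(shaken/unshaken) of each marker's median signal in viable singlets. Reports conflict, and orbital motion may have less effect, so pilot this first. If the markers decline, describe your hits as reflecting motion, activation and contact together, and retest them under stationary LFA-1 blockade.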